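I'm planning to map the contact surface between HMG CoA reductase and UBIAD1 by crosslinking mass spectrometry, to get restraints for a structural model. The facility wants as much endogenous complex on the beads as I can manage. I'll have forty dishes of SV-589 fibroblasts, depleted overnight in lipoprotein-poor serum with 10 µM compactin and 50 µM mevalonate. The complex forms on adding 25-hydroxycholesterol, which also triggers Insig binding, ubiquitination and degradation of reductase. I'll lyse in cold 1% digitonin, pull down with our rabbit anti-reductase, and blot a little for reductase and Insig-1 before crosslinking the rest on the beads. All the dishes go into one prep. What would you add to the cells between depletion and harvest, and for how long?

After overnight depletion, your cells should hold abundant reductase and little sterol or nonsterol isoprenoid. You need to bring UBIAD1 onto that reductase and harvest while the two are still together.

The sterol is essential, and its familiar companion in reductase experiments is about 10 mM mevalonate. Think about what that would do here. Mevalonate bypasses compactin and replenishes geranylgeranyl pyrophosphate, which releases UBIAD1 from reductase and lets it leave for the Golgi. Geranylgeraniol has the same effect. Either could strip away the partner you want while your reductase and Insig-1 blots still looked encouraging.

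Should the existing 50 µM mevalonate go too? It supplies only a trickle of isoprenoid, so I would expect little gain from withdrawing it. Compactin should stay, because removing it would let all that accumulated enzyme make mevalonate again. It binds the catalytic domain, whereas the sterol-dependent interactions involve the membrane domain, so it is unlikely to obstruct the contact.

Then there is degradation. Low geranylgeranyl pyrophosphate and bound UBIAD1 already slow the removal of reductase from the membrane, but hours of sterol would still erode your yield. Binding precedes destruction, which favors a treatment of under an hour. MG-132 is tempting, yet the proteasome destroys reductase after it has parted from UBIAD1, so much of what you rescued might occupy antibody without contributing complex. Over so short an exposure, I see little need for it. Cold digitonin is gentle enough that I would not add a crosslinker to the living cells either.

I would add only 25-hydroxycholesterol, at 1 µg/mL, directly to the existing depletion medium for 45 minutes at 37 °C, then harvest on ice. Stagger the additions so that all forty dishes get the same exposure, and add UBIAD1 to your blot before committing the beads to crosslinking, since Insig-1 cannot tell you it is there. I am confident about withholding extra mevalonate and geranylgeraniol, and moderately sure that 45 minutes will put you near the best yield.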